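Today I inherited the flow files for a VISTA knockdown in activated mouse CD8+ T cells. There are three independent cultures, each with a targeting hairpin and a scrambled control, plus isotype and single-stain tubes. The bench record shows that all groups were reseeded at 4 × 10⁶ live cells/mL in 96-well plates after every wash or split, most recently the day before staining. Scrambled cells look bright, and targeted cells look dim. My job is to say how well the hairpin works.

The obvious move is to subtract background and express the targeted cells' signal as a fraction of the scrambled control. That requires the hairpin to be the only relevant difference between them.

I'd hesitate if either group had been split below about 3 × 10⁶/mL, because mouse CD8+ blasts then lose surface VISTA within a day regardless of the hairpin. That boundary is approximate, coming from just one lab. But these cells went back at 4 × 10⁶/mL every time, all in the same plate format, and the controls are bright. Dilution isn't an issue here, so I'll do the ordinary analysis.

1. I'll check compensation with the single stains and confirm that paired samples were acquired with the same settings.

2. I'll gate on single, live, transduced CD8+ cells, applying the same gates to both members of each pair and noting viability and event counts.

3. I'll export median VISTA fluorescence and subtract the corresponding isotype median from each sample.

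4. For each culture, I'll calculate percent knockdown as 100 × (1 − corrected targeting signal ÷ corrected scrambled signal).

5. I'll look over the histograms too. A median can hide a mixture of silenced and unaffected cells, so if there are two peaks I'll also give the fraction that remains positive.

6. I'll report all three values with their mean and range, treating each independent culture as one replicate. The seeding conditions will go in the methods with the other culture details.

The files I have are enough to answer the question, and I see no reason to request new cultures. If the three pairs agree, I'll attribute the reduction in surface VISTA to the hairpin and pass the estimate on.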